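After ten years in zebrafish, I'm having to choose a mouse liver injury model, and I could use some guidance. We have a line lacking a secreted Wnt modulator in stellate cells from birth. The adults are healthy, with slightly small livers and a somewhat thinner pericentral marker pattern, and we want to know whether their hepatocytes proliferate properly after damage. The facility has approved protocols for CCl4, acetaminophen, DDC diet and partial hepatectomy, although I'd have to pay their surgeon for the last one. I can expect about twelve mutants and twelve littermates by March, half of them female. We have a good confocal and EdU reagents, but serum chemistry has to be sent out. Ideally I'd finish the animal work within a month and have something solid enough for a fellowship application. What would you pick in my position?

I'd pay the surgeon and do two-thirds partial hepatectomy. CCl4 and acetaminophen both need activation by pericentral enzymes, particularly Cyp2e1, which is Wnt dependent. Your mutants may therefore sustain less damage and proliferate less for that reason alone. Hepatectomy gives a comparable stimulus and a synchronized response, with little need for serum chemistry.

Here is how I'd use the 24 mice:

- Operate at 8 to 12 weeks, in the morning, with the surgeon blinded and genotypes and sexes balanced across days.
- Harvest eight per genotype at about 40 hours, near peak DNA synthesis, and four at 72 hours to look for a delay. Split the sexes evenly and include sex in the analysis. The later group will only be suggestive.
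- Give EdU at 50 mg/kg intraperitoneally two hours before harvest, and collect some small intestine to confirm each injection worked.
- Weigh, fix and freeze the resected lobes. They provide each animal's baseline for zonation, Ki67 and Wnt targets without extra mice.
- Stain for EdU, HNF4α and glutamine synthetase, and count at least 2,000 hepatocytes per mouse by zone, always in the same lobe. Add phospho-histone H3 and cyclin D1 as support.
- Express regrowth relative to each mouse's starting liver mass, estimated from the resected weight, because the mutants begin smaller.

Book the surgeon now and run three or four spare wild types first to check survival, timing and staining. The main experiment then fits into two weeks.

If surgery falls through, use a single CCl4 dose of about 0.5 mL/kg diluted in oil, harvesting at 48 and 72 hours. You would need baseline Cyp2e1, 24 hour ALT and necrotic area to interpret it. Pilot a few mice of each genotype first, because mutants with weakened pericentral markers range from normally injured to apparently unharmed, and staining alone won't tell you where yours fall. If initial injury differs, you can't attribute lower proliferation to a repair defect alone. Acetaminophen adds a strong sex difference, and DDC is better for questions about ductular responses.

Since the gene is missing from birth, a defect could reflect altered development, which makes adult inducible deletion a natural aim for the fellowship. For CCl4 work, induce it just after dosing, so that zonation is normal when the toxicant is activated.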